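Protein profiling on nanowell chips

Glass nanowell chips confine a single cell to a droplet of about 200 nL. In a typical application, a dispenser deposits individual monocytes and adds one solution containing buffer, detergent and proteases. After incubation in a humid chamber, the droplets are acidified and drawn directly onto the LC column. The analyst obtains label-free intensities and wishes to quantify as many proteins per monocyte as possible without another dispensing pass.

The dispensed solution should also contain fresh dithiothreitol (DTT), initially at 1 mM. Without a reductant, disulfides and oxidation conceal most cysteine peptides. Alkylation can be omitted because prompt acidification to about pH 2 preserves the thiols that DTT has freed. Keep the digests cold, and remove fixed carbamidomethylation from the search so that these peptides can be matched. Precursor counts may rise by roughly a fifth, and protein counts by less. Since laboratories do not all see a benefit, reserve some wells for size-matched, DTT-free controls and compare them without match-between-runs.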